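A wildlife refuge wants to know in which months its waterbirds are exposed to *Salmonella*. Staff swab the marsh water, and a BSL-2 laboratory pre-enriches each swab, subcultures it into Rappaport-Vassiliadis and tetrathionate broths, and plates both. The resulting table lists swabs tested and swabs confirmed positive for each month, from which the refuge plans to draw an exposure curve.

Let p be the fraction of pre-enrichments containing culturable *Salmonella*, and m the chance that both broths miss it. Broth results estimate p(1 − m). Because m can vary seasonally, the curve can dip while p stays constant.

Exposing those misses requires bypassing the broths, so also streak every pre-enrichment onto XLT-4, read after 24 and 48 hours at 37°C, and confirm suspects. With B broth positives and D direct-only positives among N swabs, report (B + D)/N. Evidence for marshes is lacking, so track D/(B + D) monthly as a minimum estimate of m.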